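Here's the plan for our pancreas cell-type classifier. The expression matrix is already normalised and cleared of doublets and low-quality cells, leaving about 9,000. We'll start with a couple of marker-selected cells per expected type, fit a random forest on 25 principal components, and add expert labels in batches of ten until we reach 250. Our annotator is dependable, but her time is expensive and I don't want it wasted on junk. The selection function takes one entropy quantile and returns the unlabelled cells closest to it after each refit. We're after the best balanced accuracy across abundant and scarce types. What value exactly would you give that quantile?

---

The usual reason to stay below the top of the entropy ranking is that the most confusing cells can be doublets, damaged cells or otherwise impossible to label. You have already removed doublets and poor cells, so that argument is much weaker here. A few will have escaped, but lowering the quantile to avoid them has a cost. Among 9,000 cells, 0.95 skips roughly the 450 most uncertain, which could include most of a scarce population. Noisy labels would be another reason to back off, but your annotator is dependable.

Next I wonder what the preprocessing does to rare types. Filtering can discard unusual real cells, and 25 components can blur a tiny population into its neighbours. However, a lower quantile would repair neither problem, and the main pancreatic types have strong, distinct expression programmes that should generally survive that reduction.

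Then there is the forest itself. With two seeds per type, its early probabilities will be crude, but selection only needs a useful ranking. The seeds give each expected type a foothold, and poorly represented types should tend to split the votes and attract labels. As alpha, beta and other abundant cells become easy to call, they should drop down the ranking, which is what balanced accuracy needs. A batch could contain ten similar cells, but you refit more than twenty times, so any one ambiguous patch is unlikely to consume the budget.

None of these gives me a good reason to pass over the most uncertain cells. I would set the quantile to 1.0, taking the ten highest-entropy unlabelled cells after each refit, and run the plan as written. I am fairly confident in that choice, although a value such as 0.99 might perform indistinguishably in a single run.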